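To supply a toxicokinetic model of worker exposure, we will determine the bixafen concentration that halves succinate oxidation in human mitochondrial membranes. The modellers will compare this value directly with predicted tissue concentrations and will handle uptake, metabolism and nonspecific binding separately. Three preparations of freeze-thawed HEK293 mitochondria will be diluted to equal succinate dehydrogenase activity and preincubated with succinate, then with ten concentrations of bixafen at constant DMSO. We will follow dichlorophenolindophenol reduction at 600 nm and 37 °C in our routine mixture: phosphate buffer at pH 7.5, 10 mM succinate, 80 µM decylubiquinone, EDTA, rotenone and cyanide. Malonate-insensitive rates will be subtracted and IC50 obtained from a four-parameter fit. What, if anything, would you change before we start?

Much of your design already covers the usual troubles. Succinate preincubation relieves oxaloacetate inhibition, constant DMSO controls solvent effects, and malonate subtraction removes unrelated dye reduction. Freeze-thawing gives substrates access, while 10 mM succinate should not compete with bixafen, which acts at the ubiquinone site.

That site is where your routine mixture becomes a concern. It is designed to measure enzyme capacity, so it supplies a generous amount of an artificial quinone. Bixafen must then compete with 80 µM decylubiquinone, which itself concentrates in the membranes, whereas in tissue it competes with native ubiquinone. The IC50 would partly reflect your choice of reagent concentration. That is acceptable for ranking inhibitors, but your modellers will treat it as a tissue threshold. I would expect it to be too high, understating risk, and their corrections for uptake, metabolism and binding would not remove that bias.

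Simply lowering decylubiquinone would give another arbitrary value. Extrapolating to an inhibition constant would still leave the modellers needing the effective quinone concentration and affinity in the membrane. Omitting it while retaining the dye would probably leave a weak rate that is harder to interpret.

Your membranes already contain the relevant competitor, and can pass electrons through it to oxygen. Downstream complexes will then share control of the rate, but that suits a question about halving succinate oxidation. Loss of coupling after thawing does not prevent this measurement, and lost cytochrome c can be replaced.

I would change the readout to succinate-driven oxygen consumption, omitting decylubiquinone, dichlorophenolindophenol and cyanide and adding cytochrome c. Keep the rotenone, preincubations, malonate subtraction, three preparations and curve fit. Because oxygen measurements often need more membrane, which can deplete a lipophilic inhibitor, repeat one curve at half the protein concentration and give the modellers both values with their protein loadings. I am fairly confident this will better match their intended comparison, though I cannot predict how far the IC50 will move.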